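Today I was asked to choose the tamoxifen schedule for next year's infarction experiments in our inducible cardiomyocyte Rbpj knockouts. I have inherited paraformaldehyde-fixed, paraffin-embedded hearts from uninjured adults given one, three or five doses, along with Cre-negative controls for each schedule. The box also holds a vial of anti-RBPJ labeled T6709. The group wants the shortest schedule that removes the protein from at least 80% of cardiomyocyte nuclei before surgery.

I should base this decision on a total-RBPJ stain, so I will order Cell Signaling's rabbit monoclonal D10A4. The inherited clone follows Notch activation in tissue, and uninjured adult hearts give it almost nothing to show despite having RBPJ. Counting its negative nuclei could make even one dose look sufficient. We might then operate on poorly deleted mice and wrongly conclude that RBPJ does not matter after infarction. I can't trust amplification to get around that.

Other groups' results don't all agree, and the comparison is only qualitative. I will therefore put both clones on consecutive control sections, adding a borrowed infarct section to show that the T6709 vial works.

My bench plan is as follows.

1. I need to know whose nuclei I am counting, so I will include mouse anti-α-actinin, wheat germ agglutinin and DAPI. Our rabbit PCM1 antibody would clash with D10A4 unless I conjugated it directly or validated a sequential stain.
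2. These blocks call for heat retrieval at pH 9. If fixed frozen samples turn up, I will test them separately with and without retrieval.
3. After blocking in 5% BSA, I will incubate the primaries at 4°C overnight. D10A4 starts at 1:300, with a series toward 1:2,000 if I use amplification.
4. Fluorescent secondaries go on for an hour at room temperature.
5. I will adopt the condition giving the widest gap between control and knockout cardiomyocyte nuclei. I want crisp control nuclei, only faint cytoplasm, and positive non-myocytes in the knockouts. Empty controls would send me to the clone label before I touched detection.
6. For each schedule, I will compute loss as 1 − (positive cardiomyocyte fraction in knockouts ÷ that fraction in matched controls).

I will recommend the shortest schedule that reaches 0.80 consistently across animals. T6709 can wait for the infarcted hearts, where I can assess activation beside total RBPJ on adjacent sections.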